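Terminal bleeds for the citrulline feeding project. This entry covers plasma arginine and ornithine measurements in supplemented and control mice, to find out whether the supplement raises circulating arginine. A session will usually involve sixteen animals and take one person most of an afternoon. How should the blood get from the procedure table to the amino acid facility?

1. Collect into EDTA and centrifuge each tube immediately. Some mouse blood iced for about two hours reads below 20 µM arginine and above 150 µM ornithine, likely owing to the wait.
2. Quick-freeze the plasma and store it at −80°C. The full procedure should prevent that extreme pattern.
3. If waiting is unavoidable, first split several draws per group into immediately spun and longest-held halves. Freeze each after spinning and assay them together.
4. Inspect every pair, because only some may shift. Permit the wait only if each shift is small beside the expected supplement effect.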